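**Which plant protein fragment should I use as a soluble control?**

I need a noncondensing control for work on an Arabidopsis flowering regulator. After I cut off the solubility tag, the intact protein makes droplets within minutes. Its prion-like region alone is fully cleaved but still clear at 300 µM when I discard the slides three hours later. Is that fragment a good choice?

You cannot tell yet. A weakly interacting prion-like fragment can look soluble for 10–12 hours after complete cleavage and then form droplets, so its threshold may lie among the concentrations you discarded.

Repeat both dilution series in chambers sealed as soon as the protease goes in. Leave them at a steady temperature for at least 12 hours, then image them side by side. That timing may not carry over to your protein, so look again at 24 hours, and later if new wells turn positive. Use the fragment only at concentrations and times you have verified as clear.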